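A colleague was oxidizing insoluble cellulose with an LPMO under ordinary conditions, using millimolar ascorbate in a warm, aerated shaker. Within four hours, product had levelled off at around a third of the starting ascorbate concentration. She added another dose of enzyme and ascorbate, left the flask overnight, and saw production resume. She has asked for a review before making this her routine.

Try fresh enzyme by itself before adopting the double addition. Renewed production does not show that the ascorbate helped, and she might have obtained more without it. Even after four hot, aerated hours, there can be enough reductant and cellulose to supply a new batch of enzyme. Her plateau is compatible with that, since a cleavage costs roughly one ascorbate. Surplus ascorbate can depress the yield, probably because it produces peroxide that damages the replacement LPMO.

She should divide her next stalled suspension five ways: untreated, copper-loaded enzyme only, ascorbate only, both together, and cellulose with ascorbate. Each addition should repeat the starting dose. About 20 hours later, she should filter, treat the filtrates with endoglucanase, and measure oxidized dimers and trimers by chromatography, comparing dilution-corrected gains over the untreated portion.

If enzyme works alone and the enzyme-free additions fail, the stall was inactivation. Ascorbate belongs in her routine only if it improves on enzyme alone. Few LPMOs have been examined this way, so her own comparison should decide.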